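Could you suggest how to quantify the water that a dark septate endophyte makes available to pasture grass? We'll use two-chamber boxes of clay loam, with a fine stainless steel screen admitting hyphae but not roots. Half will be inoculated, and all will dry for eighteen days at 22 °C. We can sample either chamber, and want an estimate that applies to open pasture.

Start with the route that water takes in your uninoculated boxes. It has to pass an interface that you've introduced, and an interface can make a control perform worse than the natural system it represents. A treatment that merely repairs the connection then appears to improve on nature.

With mycorrhizal fungi in drying loam, mesh can act like a partial air gap despite close packing. The soil probably shrinks away, and hyphae apparently span the space. Whether steel, clay loam and your endophyte behave alike is unknown, but if they do, a simple subtraction will overstate what the pasture gains.

I would therefore measure the screen's own effect first. Make replicate fungus-free cores, 5 cm tall, at the density of your boxes, with screen across the middle of half. Saturate them and let them dry from above, weighing twice daily and recording potentials 1.25 cm above and below the middle. Look for a steeper drop across screened cores at comparable flux.

At harvest, sample both chambers. Use the planted chamber's potential to predict moisture in the root-free chamber from each set of cores, allowing for differences in distance and drying rate. Check the uninoculated boxes against the screened cores, then judge the endophyte by how far it dries the soil beyond the unscreened prediction.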